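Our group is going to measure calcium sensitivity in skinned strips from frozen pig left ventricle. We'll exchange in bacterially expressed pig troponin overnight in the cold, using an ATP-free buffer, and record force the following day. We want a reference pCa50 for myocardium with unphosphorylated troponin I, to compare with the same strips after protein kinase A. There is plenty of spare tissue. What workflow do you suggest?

First find out whether your reference strips really are unphosphorylated. In freshly skinned cardiac muscle exchanged with ATP, about half of the troponin I phosphorylation can remain even though the incoming protein has none. Whether frozen pig tissue without ATP behaves similarly is unknown, so use your spare strips to look.

Run a Phos-tag troponin I immunoblot of the recombinant complex alongside strips collected before exchange, right after it, and after a practice recording without kinase. Weight the bands by their phosphate number: mol Pi/mol = (1P + 2 × 2P)/(0P + 1P + 2P).

If the value is low at both stages after exchange, proceed as you intended.

If it isn't, dephosphorylate immediately before the reference curve. Give three rigor washes and three in rigor buffer containing 1 mM MnCl₂ in place of EGTA. Incubate in the latter with lambda phosphatase, 3,000 units/mL, for an hour at room temperature, then wash in relaxing solution three times for ten minutes. This also removes phosphate from proteins such as myosin-binding protein C. Blot a few strips after their reference curves, and express every kinase response relative to that strip's own treated value.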